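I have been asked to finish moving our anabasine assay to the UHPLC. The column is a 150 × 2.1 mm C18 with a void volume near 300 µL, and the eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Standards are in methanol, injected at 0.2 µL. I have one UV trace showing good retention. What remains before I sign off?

Signing now would mistake good retention for a reproducible peak. Retention here depends on a dilute chaotropic anion, hexafluorophosphate, so even a methanolic injection below 0.1% of the void volume can give distorted peaks that change between runs.

I will raise the salt to about 20 mM and prepare standards in mobile phase. If both low salt and methanol must stay, I will try 0.1 µL, provided the injector delivers it precisely. The safe limits are not established, so I will overlay six injections of the top standard and compare shoulders, widths and tailing.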